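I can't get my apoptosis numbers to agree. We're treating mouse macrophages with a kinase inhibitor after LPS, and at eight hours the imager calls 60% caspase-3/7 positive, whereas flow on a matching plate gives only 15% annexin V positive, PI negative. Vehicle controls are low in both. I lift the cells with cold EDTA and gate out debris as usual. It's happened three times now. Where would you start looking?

Start with the annexin V positive, PI positive quadrant in your existing flow files. Most caspase-3/7 imaging dyes remain fluorescent after the membrane fails, so the imager counts early and late deaths, while your flow number includes only early ones. If total annexin positivity approaches 60%, the assays largely agree.

Next I'd look for lost cells. Dying macrophages float off or shrink into the debris gate, so widen that gate and reanalyse. Next time, pool the medium and washes with the lifted cells, add counting beads and inspect the wells afterwards. Wash out the EDTA and stain and acquire in binding buffer containing 2.5 mM calcium, because annexin binding depends on it.

If a gap remains, image the caspase reporter with a spectrally distinct impermeant dye at least hourly for eight hours, then run those same wells by flow. Check that the imager counts cells rather than nuclear fragments. Caspase signal well before dye entry supports apoptosis, and an earlier harvest, perhaps at three to four hours, should catch it.

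Simultaneous signals, or dye entry first, suggest lytic death, since pyroptotic macrophages can also turn caspase-3/7 positive. That varies between setups, so check your reporter in a pyroptotic control given LPS and nigericin. Lytic death is plausible here because some kinase inhibitors, notably those targeting TAK1, trigger caspase-8-dependent pyroptosis in LPS-treated macrophages. In that case, blot for cleaved caspase-8, caspase-3 and GSDMD, and report total death over time rather than percent apoptosis.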